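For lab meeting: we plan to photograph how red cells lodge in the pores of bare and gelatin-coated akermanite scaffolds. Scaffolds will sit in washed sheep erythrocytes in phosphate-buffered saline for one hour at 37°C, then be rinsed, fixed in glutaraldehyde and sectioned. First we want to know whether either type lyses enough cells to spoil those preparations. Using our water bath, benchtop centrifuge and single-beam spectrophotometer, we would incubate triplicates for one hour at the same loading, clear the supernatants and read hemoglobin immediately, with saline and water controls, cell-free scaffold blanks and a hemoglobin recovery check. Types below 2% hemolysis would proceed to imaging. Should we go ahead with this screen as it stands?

The spectrophotometer measures light lost in the cleared supernatant, which is taken to represent hemoglobin released by lysis. The screen is sound if other sources of absorbance are accounted for and released hemoglobin actually reaches the cuvette.

A falsely high reading could come from ceramic fines, precipitated calcium phosphate or shed gelatin scattering light. Centrifugation removes most particles, and the cell-free scaffold blanks capture what remains. Lysis from handling appears in the saline control, while the water control sets the full scale. A single-beam instrument is adequate when samples are read promptly against a blank.

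A falsely low reading matters more, because it would pass a damaging scaffold. Porous ceramic or gelatin could adsorb hemoglobin, and dissolving akermanite can raise the pH and potentially alter the pigment's spectrum. Either effect would appear as a shortfall in the hemoglobin recovery check. Intact cells lodged in the pores also disappear from the suspension, but they have not lysed, so their absence from the signal is correct. Hemolysis could also look low if few cells ever contacted the surface, but the loading matches that of the imaging experiment, so the exposure is the relevant one.

The remaining question is whether the result transfers to the intended use. Washed sheep cells in buffer for one hour would say little about longer exposure to human blood, but these are the cells and duration of the preparations to be photographed. Glutaraldehyde is added only afterward and cannot mask lysis in the screen. Cells might change shape without releasing hemoglobin, but that would be visible in the sections and lies outside the question of lysis. Triplicates are enough to separate negligible damage from damage extensive enough to spoil the images.

With these controls, the risk of passing a substantially hemolytic scaffold is small. The screen should go ahead as it stands, with types below 2% proceeding to imaging.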